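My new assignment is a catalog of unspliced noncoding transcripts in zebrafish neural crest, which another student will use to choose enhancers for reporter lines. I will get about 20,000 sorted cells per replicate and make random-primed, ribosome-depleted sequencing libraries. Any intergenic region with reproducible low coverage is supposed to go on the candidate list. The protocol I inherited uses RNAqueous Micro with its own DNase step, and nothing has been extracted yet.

Low, unspliced intergenic coverage is just what leftover genomic DNA can produce, so my list could send someone after regions that were never transcribed. I need to settle this before making libraries.

I cannot trust the inherited DNase step alone. RNAqueous can leave DNA behind, and digesting twice may not finish it off. I will use RNeasy Plus Micro, because its gDNA Eliminator column by itself should leave only traces at this scale. That expectation has slim support, from whole embryos, so I will pilot it on 20,000 cells.

I will extract about five samples with the column and five without, then give half of each eluate Heat&Run DNase. Next comes qPCR on 2 ng without reverse transcription, plus water controls, for a reference gene's genomic sequence and a multicopy repeat. The gene alone could look reassuringly blank while the repeat still finds DNA. For each assay, 2^(Cq untreated − Cq treated) estimates the surviving fraction.

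If the gene amplifies, I will digest and retest. A faint repeat alone makes digestion optional, though I will include it for such scarce transcripts.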